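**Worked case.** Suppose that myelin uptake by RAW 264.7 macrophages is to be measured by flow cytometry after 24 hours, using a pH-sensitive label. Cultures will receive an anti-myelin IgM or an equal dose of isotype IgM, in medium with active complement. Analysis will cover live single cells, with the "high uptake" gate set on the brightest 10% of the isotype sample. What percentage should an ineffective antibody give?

Dead cells and clumps, the familiar hazards of cytometry, are already gated out.

Observe instead that the threshold is drawn from a treated population. If that treatment weakens the response, the bar drops, and ordinary performance begins to look exceptional.

The tempting answer of 10% thus assumes a neutral isotype. Limited evidence from microglia shows that control IgM can reduce myelin fluorescence at 24 hours. Should these macrophages respond similarly, which needs checking, more than 10% of unaffected cells would cross the gate, and the antibody would be credited with recruiting them.

To find out, include a culture given myelin and matched vehicle in every run, and set the gate on it. Compare background-subtracted fluorescence among all three groups in three or more independent runs, estimating intervals from log ratios. Isotype relative to vehicle should expose any suppression. Accept enhancement only when the antibody-to-vehicle interval lies above 1, and then consult the antibody-to-isotype interval for specificity.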